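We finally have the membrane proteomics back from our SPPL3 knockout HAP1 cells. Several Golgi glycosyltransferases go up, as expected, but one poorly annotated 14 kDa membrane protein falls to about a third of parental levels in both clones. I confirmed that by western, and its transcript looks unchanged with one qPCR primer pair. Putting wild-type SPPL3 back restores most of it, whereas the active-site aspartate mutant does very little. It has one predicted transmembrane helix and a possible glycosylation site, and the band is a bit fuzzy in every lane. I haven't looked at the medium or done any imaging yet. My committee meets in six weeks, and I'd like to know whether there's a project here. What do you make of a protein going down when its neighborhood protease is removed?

My best guess is that your protein is destabilized by altered Golgi glycosylation. SPPL3 sheds glycosyltransferases, so its loss increases glycosylation of many proteins, which can change their trafficking and turnover. Two clones and wild-type rescue make this well worth six weeks.

I would work in this order:

1. Treat lysates with PNGase F and run a Tricine gel. Extra glycans can smear a band or hide peptides and epitopes, so check whether the deficit survives deglycosylation and involves peptides away from the site.

2. Test whether rescue needs cleavage. Catalytic aspartates can also help bind and protect an uncleaved partner, though this is unproven for SPPL3. Start making a PAL-motif mutant, which keeps both aspartates, and confirm normal expression and localization but no glycosyltransferase shedding. If it rescues, cleavage is unnecessary. If your protein also co-immunoprecipitates with it and wild type, but poorly with the aspartate mutant, favor protective binding.

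3. Test degradation with 100 nM bafilomycin A1 or 10 µM MG132 for six to eight hours. Preferential recovery in knockouts suggests the route, and imaging with Golgi and lysosomal markers can support it.

4. Blot concentrated medium and its vesicle pellet, in case the protein is being released.

5. Test the glycan dependence with kifunensine for two to three days, and start making the glycosylation-site mutant now. Rescue by both implicates its own glycan, whereas rescue by kifunensine alone suggests a glycosylated partner.

Run a second qPCR primer pair too, since poorly annotated genes can have overlooked isoforms. If glycans prove irrelevant and cleavage seems necessary, knock down your strongest accumulating substrates and look for recovery.

For the committee, the rescue plus a route of loss would make a credible project, even without the full mechanism.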